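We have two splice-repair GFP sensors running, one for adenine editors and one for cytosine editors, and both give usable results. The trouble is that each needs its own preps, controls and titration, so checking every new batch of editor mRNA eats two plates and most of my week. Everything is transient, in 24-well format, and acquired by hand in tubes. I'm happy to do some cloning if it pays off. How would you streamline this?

I'd build one sensor for both editors, with an AC donor in consensus flanks (exon G, then ACAAGT). In that context, changing both donor bases turns the reporter off, but one change is tolerated. Adenine editing gives GC and cytosine editing gives AT, so either turns cells green.

1. Position one guide so that both bases fall within your editors' windows, avoiding bystander edits that would damage GFP.
2. Clone the GC and AT products too, since your intron may behave differently. Check transiently that both are bright, and that AC is dark until you add either editor. If that fails, keep your two sensors and rebuild one in mCherry, rechecking background and cross-activation.
3. Integrate the sensor and a constitutive guide using piggyBac, so testing means adding only mRNA. Select a pool, allowing two to three weeks. Avoid standard lentiviral designs, which can lose the intron during packaging. Sort out any already fluorescent cells, confirm that both editors still give signal at this lower copy number, and freeze plenty of vials.
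4. Titrate once in 96-well format, starting with 10,000 to 20,000 cells and roughly 1 to 100 ng mRNA per well.
5. For each batch, run three subsaturating doses in duplicate beside a frozen reference lot, plus two mock wells. That's 14 wells, read at 48 to 72 hours and reported relative to the reference.

Borrow a cytometer with a plate loader if you can, or use a plate imager, since tubes will be your remaining bottleneck.

If you test only occasionally, skip the cloning and aliquot one large premix of both existing sensors and guides. That measures a known editor's potency with shared controls, though it can't tell you which sensor fired.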